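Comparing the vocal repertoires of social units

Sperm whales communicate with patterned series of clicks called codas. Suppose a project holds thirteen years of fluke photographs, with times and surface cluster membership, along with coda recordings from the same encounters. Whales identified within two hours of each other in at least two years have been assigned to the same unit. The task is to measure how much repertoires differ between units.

Check the units before assigning recordings. Links never expire, so gradually merging units can receive one label, blending their repertoires. Searching for a single bridging whale misses this, because mergers create many links.

For each well-sampled year, calculate pairwise association as twice the days sharing a cluster divided by the sum of both whales' days identified. Network modularity above roughly 0.3 suggests subdivision. If subsets progress from separation to near-constant company, keep them separate and date the merger. If association fluctuates, keep one unit with labelled subsets. No validated cutoff exists, so compare repertoires both ways.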